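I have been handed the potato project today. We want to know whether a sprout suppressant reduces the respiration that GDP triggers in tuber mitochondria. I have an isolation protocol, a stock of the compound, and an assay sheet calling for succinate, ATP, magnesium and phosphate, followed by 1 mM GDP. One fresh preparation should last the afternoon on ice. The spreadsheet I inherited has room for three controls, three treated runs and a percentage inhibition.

I should record an untreated first GDP trace as its own result, then establish a steady response before testing the suppressant.

My reason comes from baker's yeast, where fresh mitochondria can more than double their respiration on the first GDP run, yet gain only about a quarter in later aliquots for hours. If potato behaves similarly, my control increments would be in the ratio 5:1:1, against 1:1:1 for an inactive compound. The spreadsheet would report almost 60% inhibition. Shuffling the runs would merely change which group was inflated.

So, 15–30 minutes after that first trace, I will start repeating vehicle runs, subtracting each baseline from the rate after GDP. Once two consecutive increments match within normal repeatability, I can run vehicle and suppressant in balanced order and average those traces. The plateau's scatter will set my replication, and a final vehicle run will test its stability. I will note time since isolation throughout.

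I cannot assume that numbers from one laboratory's yeast strain apply to tubers. My early controls must settle that.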